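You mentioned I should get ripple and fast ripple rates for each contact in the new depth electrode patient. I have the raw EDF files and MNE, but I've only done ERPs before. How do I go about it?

I'd run an automatic detector on bipolar channels during non-REM sleep, then check a sample by eye. The mne-hfo package provides detectors that work with MNE data.

1. Load the EDF with mne.io.read_raw_edf and check the sampling rate and acquisition filters. You want about 2 kHz or more for fast ripples. At 1 kHz, report ripples only.

2. Select 10 to 30 minutes of clean non-REM sleep, ideally at least two hours from any seizure. Skip your usual ERP downsampling and low-pass filtering.

3. Drop bad contacts and those outside the brain, then pair neighbors on each shaft with mne.set_bipolar_reference. Your rates will be per pair.

4. Use zero-phase FIR filters at 80 to 250 Hz for ripples and 250 to 500 Hz for fast ripples, keeping an unfiltered copy. Notch out mains harmonics if they are prominent.

5. Run an RMS detector on each band. Common starting settings are a 3 ms window, a threshold 5 SD above the channel mean for at least 6 ms, and merging of events under 10 ms apart. Also require six rectified peaks above 3 SD, adding that step if your implementation lacks it.

6. Review 20 or so events per channel, starting with the busiest, with raw and filtered traces side by side. Filtered spikes and artifacts can mimic HFOs, so look for oscillations in the raw trace. Bursts appearing on many shafts at once usually mean muscle or electrical noise.

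7. Check each event's frequency, since brief gamma bursts can pass the filter and inflate ripple counts. Run mne.time_frequency.tfr_array_stockwell on one second of unfiltered signal around it, removing any 60 Hz mains noise first. At the event's center, look for a distinct peak from 60 to 500 Hz, and count peaks below 80 Hz separately as gamma.

8. Divide counts by artifact-free minutes, reporting events with and without spikes separately. Repeat on a second night to check that the channel ranking holds.

If you'd prefer a graphical interface, PyHFO is a good alternative, and its MNI detector is better suited to channels with nearly continuous activity. Healthy hippocampus, occipital and sensorimotor cortex also produce ripples, so interpret the rates alongside the anatomy.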